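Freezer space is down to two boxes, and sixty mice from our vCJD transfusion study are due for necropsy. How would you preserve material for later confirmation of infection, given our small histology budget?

I'd freeze half the brain and a piece of spleen from every mouse, and fix the rest plus the spinal cord at room temperature, paying for sections only where needed. Two tubes per mouse makes 120, which fits in two 81-place boxes with 42 spaces spare. The frozen tissue supports Western blotting, PMCA and any later bioassay. Fixed cord matters because after vCJD transfusion, abnormal PrP may show only on cord immunostaining, even in healthy-looking old mice.

Split each brain sagittally. Put one half in a 2 ml screw-cap cryovial with an O-ring and half the spleen in another, freeze on dry ice and store at minus 80°C. Spleen earns its place because it can be positive in vCJD when the brain is still negative, although this depends on the mouse line. Store tissue whole, since 10% homogenate takes ten times the room. Use the spare slots for controls and short pieces of cord from mice with unexplained neurological signs.

Fix the other halves and the cervical, thoracic and lumbar cord in at least ten volumes of 10% neutral buffered formalin for two to five days, one pot per mouse. Fixed tissue remains infectious, so follow your approved procedure, usually an hour in at least 96% formic acid followed by washing and fresh formalin. Ask for an embedding-only price, with brain, cord and spleen in one cassette, as uncut blocks keep for decades. If even that is too much, leave the tissue in formalin, accepting that immunostaining may weaken over months.

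Blot all the brains first, then the spleens of the negatives. Spend the histology money on H&E and PrP immunostaining for mice whose signs and blots disagree, plus two or three clear positives and age-matched negatives, then the remaining blot negatives, oldest first. Record negatives with unexamined cord as indeterminate, and unexplained signs or lesions without abnormal PrP as suspected prion disease. If you lose a box, keep the sixty frozen half brains and rely on fixed spleen and cord.

At necropsy, take controls first and use fresh disposable instruments for each mouse, because amplification assays can detect trace carryover. Label the tubes and print the box map beforehand, and put each mouse's brain and spleen in different boxes so that one mishap cannot cost you both.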